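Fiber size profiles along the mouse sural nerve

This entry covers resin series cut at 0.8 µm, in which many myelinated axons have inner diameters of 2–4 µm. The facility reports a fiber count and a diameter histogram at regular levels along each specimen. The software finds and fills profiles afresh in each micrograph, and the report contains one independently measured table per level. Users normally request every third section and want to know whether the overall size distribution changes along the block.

1. Confirm that nothing is carried between images. When seeds are passed along axons under about 4 µm, skipping sections increases total corrections because the seeds miss much more often. Here every image starts afresh, so that cannot happen.
2. Photograph every third section as requested, because wider spacing makes no individual image harder to measure.
3. Count the profiles and calculate d = 2√(area/π), which gives irregular interiors comparable diameters.
4. Report each level separately, because the same fibers recur and pooling would count them repeatedly.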